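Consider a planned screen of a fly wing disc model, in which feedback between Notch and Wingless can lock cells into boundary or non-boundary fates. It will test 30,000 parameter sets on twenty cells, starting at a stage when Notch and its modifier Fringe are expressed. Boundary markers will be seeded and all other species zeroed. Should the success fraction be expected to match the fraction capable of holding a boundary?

Notice that the calculation must manufacture components which the tissue already owns. Until it has done so, activation and inhibition are out of proportion, and self-reinforcing circuits can preserve the resulting mistakes.

Here the seeded markers might decay before there is enough Notch to sustain them, or cells might respond inappropriately while Fringe is scarce. An undercount is therefore plausible, making the boundary seem needlessly delicate. The corresponding error in segment polarity models, zeroing ci, ptc and their proteins, can cost a factor of about six. For the wing, both size and direction need checking.

To check, start previously expressed regulators at a steady state solved for each parameter set. List them from expression data, isolate their equations with the boundary-induced signals off, and apply a root finder from several guesses. Treat dorsal and ventral cells separately, since Fringe is initially dorsal, and leave truly absent species at zero. Then simulate all 30,000 sets from both starts and report both fractions. Any set that succeeds only with the equilibrated background can hold a boundary and would have been missed.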